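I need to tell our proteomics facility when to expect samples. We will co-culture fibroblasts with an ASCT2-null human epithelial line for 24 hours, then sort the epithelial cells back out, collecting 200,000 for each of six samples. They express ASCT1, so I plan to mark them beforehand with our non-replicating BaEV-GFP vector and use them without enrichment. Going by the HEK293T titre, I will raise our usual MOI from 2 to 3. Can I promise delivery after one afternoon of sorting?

Label the cells with a tracking dye or a VSV-G vector before you promise a date. Your titre mostly reflects ASCT2. Human ASCT1 supports BaEV fusion but admits vector so poorly that the effective titre may be a thousandfold lower, far beyond your margin.

Cells to sort equal yield/(f × recovery), where f is the positive fraction. If f is 0.001 and recovery is 50%, your 1.2 million cells require sorting 2.4 billion epithelial cells, plus fibroblasts. That is nearly three days nonstop at 10,000 per second.

If BaEV is essential, pilot several doses on this line beside identically treated parental and receptor-free controls, counting about 100 positives. Subtract background, calculate r = −ln(1 − f)/MOI, and predict f = 1 − exp(−r × MOI) within the tested range. Evidence for the gap's size is limited, so schedule from your own measurement. You could expand a few sorted positives first, but recheck their receptors, because unusual cells could distort your proteomes. For a 24-hour co-culture, dye is the simplest choice.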